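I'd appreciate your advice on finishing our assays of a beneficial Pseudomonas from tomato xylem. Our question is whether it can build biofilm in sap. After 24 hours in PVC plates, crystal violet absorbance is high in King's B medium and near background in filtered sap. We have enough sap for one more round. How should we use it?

Spend it on testing the surface. PVC lacks the vessel's cellulose, so your negative could be false.

Switch to glass-bottomed wells. Treat half overnight at 37°C with 20 mg/mL dopamine-coupled carboxymethyl cellulose, made alkaline with 20 µL of 1 M NaOH per mL. Rinse, then run both media with growth readings and uninoculated controls for every combination. Stain and compare the area covered across at least ten fields each.

A severalfold gain is plausible, though unproven for your strain. Stay with glass, because the treatment is untested on PVC.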